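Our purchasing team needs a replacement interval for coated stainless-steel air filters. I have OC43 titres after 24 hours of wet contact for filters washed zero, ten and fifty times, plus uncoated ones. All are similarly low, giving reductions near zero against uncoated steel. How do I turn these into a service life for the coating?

Hold off fitting a lifetime. Steel filter alone can lower recoverable OC43 by over four log under those conditions, making intact and worn coatings look alike. This is not established for every steel, so repeat with three identically inoculated, covered, incubated and recovered plastic dishes. Bare steel falling far below plastic indicates activity beyond natural decay. In that case, retest every wash group with drops dried uncovered for about three hours. Provided bare steel now matches plastic, plot uncoated minus coated log titre against washes, and base replacement on where it falls below your required reduction.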